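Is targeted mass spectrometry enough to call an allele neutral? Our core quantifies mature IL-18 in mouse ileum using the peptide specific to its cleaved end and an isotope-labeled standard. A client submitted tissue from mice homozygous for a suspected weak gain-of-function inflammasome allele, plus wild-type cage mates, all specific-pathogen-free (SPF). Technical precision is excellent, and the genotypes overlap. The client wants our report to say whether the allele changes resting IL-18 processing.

A report saying "no effect" would mistake an inconclusive comparison for a neutral allele. Commensals induce intestinal IL-18 in every one of those cage mates, potentially enough to cover a weak genetic effect. The cleaved peptide is identical whatever prompted its production, so your instrument cannot separate the causes.

The client needs germ-free animals, in which the wild-type signal should approach the floor while an allele-driven signal can survive. I would suggest this sequence.

1. Start with serum IL-18 from the current colony, which may reveal a difference and justify the expense.
2. Have heterozygous embryos transferred to germ-free recipients, then intercross the heterozygous offspring. This takes several months.
3. Maintain the homozygous and wild-type littermates in isolators up to collection, with culture and 16S PCR to document sterility.
4. Include SPF mice of both genotypes, matched by age and sex, and size all four groups from pilot variation between animals. Dropping SPF groups risks missing an allele that depends on microbial ligands.
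5. Collect serum and whole ileum and colon, flushing and weighing the tissue before snap-freezing. Isolated epithelium may lack detectable mature protein.
6. Process everything together and normalize to tissue weight or total protein. Check your quantification limit, because germ-free controls may fall below it.
7. Confirm cleavage on a blot with one mouse per lane, looking for more 18 kDa product. Peptides shared with the 24 kDa precursor cannot demonstrate maturation.
8. Fit genotype, housing and their interaction for each segment. The interaction is the germ-free genotype difference minus the SPF genotype difference, and a convincingly positive estimate favors masking.

Evidence for this is limited to one homozygous NLRC4 line, so verify that removing microbes sharply lowers your wild-type signal. Antibiotics leave some bacteria and have not been validated as a shortcut. For now, report that no difference was detected under SPF housing and that a mild effect remains possible.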